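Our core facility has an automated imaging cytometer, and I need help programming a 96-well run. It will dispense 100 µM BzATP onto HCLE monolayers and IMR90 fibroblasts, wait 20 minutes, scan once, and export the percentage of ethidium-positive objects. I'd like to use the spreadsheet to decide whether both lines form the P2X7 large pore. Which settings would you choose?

Your program takes one scan of one dye, which is precisely the measurement on which these lines look alike. HCLE monolayers start admitting ethidium later but finish with about the same positive fraction. They also show no detectable TO-PRO-3, a larger dye that enters most fibroblasts and should pass through a canonical pore. Automating the count leaves both differences hidden.

Enable the far-red channel and give TO-PRO-3 its own wells for each line. Add vehicle and selective P2X7 antagonist wells for both dyes. Choose kinetic acquisition, set 37°C and 5% CO2, and dispense in batches small enough to follow continuously for 20 minutes. Export time to first uptake along with percent positive. Save transmitted-light images so you can reject shedding cells, whose TO-PRO-3 staining the software would otherwise count.

Accept a plate only if IMR90 shows antagonist-sensitive uptake in both channels, and demand the same of HCLE before claiming the pore. If HCLE is positive for ethidium only, enter "ethidium uptake, TO-PRO-3 not detected" with the run conditions, and leave pore status unassigned.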